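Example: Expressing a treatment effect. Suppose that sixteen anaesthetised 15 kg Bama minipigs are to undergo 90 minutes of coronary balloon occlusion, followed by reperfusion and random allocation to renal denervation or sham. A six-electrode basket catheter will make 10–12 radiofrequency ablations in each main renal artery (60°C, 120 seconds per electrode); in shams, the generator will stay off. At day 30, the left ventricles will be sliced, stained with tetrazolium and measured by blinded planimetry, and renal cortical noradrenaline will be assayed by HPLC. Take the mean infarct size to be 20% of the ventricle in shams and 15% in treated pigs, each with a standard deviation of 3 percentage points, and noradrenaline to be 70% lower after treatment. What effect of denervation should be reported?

I start with the arithmetic. The difference is 5 percentage points of the left ventricle, which is a quarter of the sham value. With eight pigs per group and a standard deviation of 3, the standard error is 1.5 points, giving a 95% confidence interval of about 1.8 to 8.2 points.

Could heat damage, rather than nerve loss, explain this? Ablation can injure the arterial wall, and the shams receive no heating. But flow falls appreciably only with severe narrowing, which is uncommon after temperature-controlled ablation. Stenosis or kidney injury would also tend to raise renin and blood pressure, worsening cardiac remodelling. To produce this result, damage would have to be both widespread and protective, which I find unlikely. The 70% fall in noradrenaline supports effective denervation.

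I also wonder about the area at risk, which was not measured. Allocation is random and follows the occlusion, so differences in territory are chance variation already reflected in the interval. By day 30, though, the unstained tissue is largely scar, so the measurement reflects healing as well as the initial injury. That limits claims about acute salvage without undermining the comparison.

I would report that renal denervation reduced day-30 infarct size from 20% to 15% of the left ventricle, an absolute reduction of 5 percentage points (95% confidence interval about 1.8 to 8.2, p about 0.005) and a relative reduction of 25%. I would give the 70% lower renal noradrenaline separately, as evidence that the procedure worked.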